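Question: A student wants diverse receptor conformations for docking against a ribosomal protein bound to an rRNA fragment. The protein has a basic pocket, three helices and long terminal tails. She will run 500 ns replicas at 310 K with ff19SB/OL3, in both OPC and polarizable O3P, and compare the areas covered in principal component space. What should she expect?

Model answer: Her score rewards displacement of any kind. When one component of a model is exchanged, the forces maintaining a fold may no longer balance, and such a score counts the resulting decay as exploration.

Here water is the exchanged component, and the tails are likely to yield first. O3P may therefore cover more area while supplying damaged receptors.

With ff19SB/OL3, O3P can disorganize the protein within hundreds of nanoseconds, probably by upsetting protein-water against protein-protein interactions. She should see whether the tails dominate the component loadings, calculate protein RMSD separately from RNA RMSD, and view outlying frames. Docking receptors should come from fixed-charge runs, with enhanced sampling if needed. Since OPC itself can disrupt interfaces and intricate RNA folds in longer runs, she should monitor both kinds of contact throughout and add matched ff14SB/OL3 runs in SPC/E.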